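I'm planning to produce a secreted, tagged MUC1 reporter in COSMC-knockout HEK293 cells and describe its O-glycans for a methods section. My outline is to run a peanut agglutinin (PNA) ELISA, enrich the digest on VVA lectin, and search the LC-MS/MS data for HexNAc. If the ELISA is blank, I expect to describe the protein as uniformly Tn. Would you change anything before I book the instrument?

Change the search first. With HexNAc alone, it will show uniform Tn whatever else is present. When COSMC-knockout HEK293 cells are engineered to make core 3, their MUC1 reporter yields minor glycopeptides that MS assigns as core 1 and that PNA ELISA seems not to register. Support in plain knockouts is slim and reports conflict between labs, so find out what your cells do.

Set Hex1HexNAc1 (+365.1322 Da) beside HexNAc (+203.0794 Da) as variable modifications on serine and threonine. Acquire electron-transfer spectra so that you can place the disaccharide on an individual residue.

Replace the VVA step with purification by the tag, since VVA selects for Tn. If you need a lectin, Jacalin binds both structures.

Express the same reporter in a C1GALT1 knockout too, with no core 3 engineering in either line. Desialylate and digest both preparations and run them side by side. Localized Hex1HexNAc1 above the C1GALT1-knockout background indicates residual core 1.

Where your work requires that core 1 be absent, the C1GALT1 line is a workable source once MS confirms its product. Otherwise, keep your present cells and describe what the wider search shows.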